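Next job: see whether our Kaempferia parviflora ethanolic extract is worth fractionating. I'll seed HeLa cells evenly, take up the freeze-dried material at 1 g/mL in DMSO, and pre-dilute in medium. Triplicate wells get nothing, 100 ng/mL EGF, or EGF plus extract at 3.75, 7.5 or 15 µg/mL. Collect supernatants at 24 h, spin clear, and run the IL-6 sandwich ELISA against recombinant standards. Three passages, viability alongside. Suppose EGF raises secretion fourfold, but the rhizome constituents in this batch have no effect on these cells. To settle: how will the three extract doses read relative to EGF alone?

If the rhizome constituents do nothing to the cells, I need to ask what else arrives with them. DMSO comes to mind first, because it can dampen IL-6 secretion and the EGF-only wells have no matched vehicle. But going from 1 g/mL to 15 µg/mL is about a 67,000-fold dilution, leaving at most 0.0015% DMSO. Effects on cytokine output generally need tenths of a percent or more, roughly a hundred times that. Any ethanol surviving freeze-drying would be scarcer still.

Could the extract remove EGF or IL-6 without acting on the cells? Tannin-rich extracts can bind proteins, and such a concentrated stock might shed some precipitate in medium, which the spin would remove. However, this rhizome is dominated by methoxyflavones, which are poor protein precipitants, so I wouldn't expect appreciable loss at 15 µg/mL. Adsorption to plates and tubes should be similar across conditions.

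Then I wonder about the ELISA itself, since plant pigments absorb light and antioxidants can interfere with peroxidase colour development. They would have to be present at detection, though, and a sandwich assay washes the sample away before substrate is added. Nor is this little extract likely to disturb antibody capture.

I therefore expect all three doses to read essentially the same as EGF alone, about 100% of that value and fourfold above untreated, with no dose trend and unchanged viability. This batch would give no reason to fractionate for IL-6 suppression at these concentrations.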